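A hasty reader, seeing peroxide suppress an ion channel with two engineered cysteines, would blame the whole loss on a bond between them. Yet peroxide can also inhibit through one unpaired cysteine, possibly by oxidising it irreversibly. Whenever a treatment has two routes to the readout, a simple comparison merges them.

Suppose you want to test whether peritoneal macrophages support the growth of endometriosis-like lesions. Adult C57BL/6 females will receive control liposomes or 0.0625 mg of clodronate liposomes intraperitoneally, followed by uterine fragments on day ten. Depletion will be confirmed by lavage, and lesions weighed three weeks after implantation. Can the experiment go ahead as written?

This injection also has a second route, since liposomes leave the cavity and meet other macrophages. If those support lesions, their loss will inflate your estimate as the unpaired cysteine does. Unlike the channel, this system offers no single mutant to isolate the side effect, so restore the intended cells instead.

Although this dose clears cavity residents without overt neutrophilia, it kills most liver Kupffer cells within 24 hours and appears to deplete the omentum partly. Amend the plan first:

1. Collect lavage, liver and omentum at 24 hours, implantation and endpoint.
2. Gate F4/80-high, CD11b-intermediate Kupffer cells, then measure TIM4. Replacements initially lack it, so normal totals with fewer positives indicate turnover.
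3. Give an extra depleted group 100,000–200,000 congenic cavity macrophages on day eight. Look for restored lesion growth, and check whether donors also settle in the omentum.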